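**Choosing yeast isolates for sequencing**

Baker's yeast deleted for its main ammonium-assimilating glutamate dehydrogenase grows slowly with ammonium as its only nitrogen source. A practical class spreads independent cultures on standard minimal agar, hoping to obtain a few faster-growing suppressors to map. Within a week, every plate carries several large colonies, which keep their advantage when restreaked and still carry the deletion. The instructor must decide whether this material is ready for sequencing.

A hasty verdict that standard agar was unsuitable would discard a successful selection. Substrate concentration becomes the suspect when plates yield nothing, because an inefficient replacement pathway may need several times the normal supply. These plates yielded suppressors that grow again on restreaking, so the ammonium was evidently sufficient for them. Proceed as usual by purifying one isolate from each culture, sequencing it alongside the parent, and reconstructing candidate mutations to confirm their effect. Describe the isolates as suppressors obtained on that medium.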